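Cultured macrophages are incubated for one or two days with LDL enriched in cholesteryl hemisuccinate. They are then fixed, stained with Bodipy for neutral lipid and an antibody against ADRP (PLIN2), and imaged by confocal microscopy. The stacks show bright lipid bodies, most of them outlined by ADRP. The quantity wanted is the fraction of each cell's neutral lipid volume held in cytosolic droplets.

Start with the route the lipid takes. LDL enters endolysosomes, where its esters are hydrolyzed, and the released cholesterol can be re-esterified into droplets. If the hemiester impairs processing, lipid stays behind. Bodipy stains both pools.

An ADRP ring would separate them if it appeared only around droplets. After this loading, however, it can also outline apparently endolysosomal lipid, whether by sitting on that organelle or on unresolved neighbors. Ringed volume therefore overestimates droplet volume, possibly misassigning most of the lipid.

It follows that each ringed structure needs testing for a lysosomal membrane. Co-stain for LAMP-2 and draw intensity profiles in single slices. LAMP-2 peaks flanking a Bodipy core indicate an endolysosome, regardless of ADRP. Set the threshold so that droplets in acetylated LDL controls stay negative. Then, for each cell:

Droplet fraction = Bodipy volume with ADRP and no LAMP-2 ring / total Bodipy volume.

Report double-positive and unresolved volumes separately. The evidence comes from one cell line at high doses, and other labs' results are mixed, so check your assignments by electron microscopy.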